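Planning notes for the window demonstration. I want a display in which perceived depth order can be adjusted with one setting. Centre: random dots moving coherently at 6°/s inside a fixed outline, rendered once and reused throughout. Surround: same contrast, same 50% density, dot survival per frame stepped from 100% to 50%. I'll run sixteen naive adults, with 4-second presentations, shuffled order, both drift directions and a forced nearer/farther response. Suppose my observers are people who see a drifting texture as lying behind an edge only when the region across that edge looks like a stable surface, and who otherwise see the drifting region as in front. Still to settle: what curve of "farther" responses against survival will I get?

The expected curve rises with survival. At 100%, the surround is a stable surface, so these observers should mostly report the centre as farther, like a texture sliding behind a window. As survival falls, the surround dissolves into flicker and they should increasingly see the centre in front.

Could the flicker instead be spoiling the centre's motion, or the appearance and disappearance of its dots at the edge? For that to explain the curve, the setting would have to alter those dots or make their drift hard to see. The centre is rendered once, so every condition has the same dots entering and leaving at the same fixed outline. Contrast and density are constant too. Flicker might slightly mask the dots nearest the border, but coherent motion at 6°/s, viewed for four seconds, is far above threshold. The centre's information remains available throughout, and what changes is whether there is a convincing surface for it to pass behind.

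I therefore expect a monotonic, probably S-shaped curve, with few "farther" responses at 50% survival and mostly "farther" at 100%, similar for both drift directions. The midpoint will depend on each observer's criterion and on frame rate. At 60 Hz, even 90% survival gives a mean dot life of only about a sixth of a second, so I'll space the steps closely near the top. Survival will work as the single control for depth order.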